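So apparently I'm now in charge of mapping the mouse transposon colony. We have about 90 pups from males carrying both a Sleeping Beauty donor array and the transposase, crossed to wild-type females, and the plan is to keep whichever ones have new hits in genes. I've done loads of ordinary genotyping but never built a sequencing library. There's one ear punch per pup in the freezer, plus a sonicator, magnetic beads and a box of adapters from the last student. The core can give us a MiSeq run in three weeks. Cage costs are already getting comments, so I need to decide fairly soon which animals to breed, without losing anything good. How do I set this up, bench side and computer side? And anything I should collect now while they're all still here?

I would use ligation-mediated PCR on sheared DNA, run all 90 on the MiSeq, and confirm candidates by ordinary PCR before culling. Take a second biopsy now from the tail or other ear, if your protocol allows, check animal IDs, and save tissue from the sires and a dam.

First genotype for the transposon and transposase. Transposon-negative pups can go, but keep those lacking only the donor array. Transposase carriers can have somatic hits that won't transmit, so favor noncarriers. For carriers, make a separate library from each biopsy.

This week, identify the adapters, since you need a splinkerette or blocked linker design. Standard Illumina adapters need a different primer strategy, so have the core check before you order. Pilot six pups, a sire, a wild type and water. Shear 200 to 500 ng to about 400 bp, end-repair, A-tail, ligate and clean with 0.8x beads. Run nested PCRs of about 20 and 15 cycles outward from each transposon end, adding dual indexes in the second. The donor array can swamp reads, so after ligation digest with an enzyme that cuts its flanking backbone but spares your transposon end. Expect smears, and Sanger sequence a few clones before scaling up. Request paired 150 base reads with 15 to 20 percent PhiX, aiming for 100,000 pairs per pup.

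Use cutadapt to require and trim the transposon end, then align with BWA-MEM to the mouse genome plus the donor plasmid. Keep uniquely mapped junctions at TA sites and count distinct shear points, rather than reads. Sum both ends and keep anything above background, even from one end only. Junctions can amplify very unequally, so a weak or one-ended site may still be inherited. Presence in both biopsies is a better guide, since somatic hits usually reach only one. How uneven your libraries will be is uncertain, so compare the two ends at confirmed sites. Sites shared across many pups suggest the donor or contamination. Annotate with bedtools and GENCODE, noting orientation if you have a gene trap. Expect many hits near the donor, which will be hard to breed away from it.

Confirm keepers, including weak and one-ended gene hits, by three-primer PCR on the second biopsy, then check transmission. Repeat failed libraries before calling them negative, and freeze sperm from borderline males to free cages.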